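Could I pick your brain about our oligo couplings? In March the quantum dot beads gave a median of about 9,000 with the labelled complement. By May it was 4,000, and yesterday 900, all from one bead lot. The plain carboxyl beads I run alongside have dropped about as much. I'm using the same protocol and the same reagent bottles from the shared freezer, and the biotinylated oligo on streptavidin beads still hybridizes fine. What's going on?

Your EDC has most likely gone off. It hydrolyses as moisture gets in, and a shared bottle opened cold collects condensation every time. The matching decline on plain beads clears the quantum dots, while the streptavidin result shows that your labelled complement, hybridization and instrument are fine.

Buy new EDC and compare it with the old bottle on plain beads, including a tube without EDC. For about five million beads, use 50 µL of 0.1 M MES at pH 4.5 and 0.2 nmol of amino oligo. Add 2.5 µL of 10 mg/mL EDC, dissolved immediately beforehand, leave for 30 minutes, and repeat with another fresh solution. Wash with 0.02% Tween 20, then 0.1% SDS. A return to your March signal settles it.

If new EDC doesn't help, suspect the amino oligo, which your biotinylated control doesn't test. Try an untouched aliquot or a new order, dissolved in water because Tris can interfere. After that comes the MES, so check its pH or remake it. Adding a tube with everything fresh to the first experiment could save you a day.

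To stop this recurring, divide the new EDC powder into single-use portions, store them with desiccant at −20 °C, and let each reach room temperature before opening. Warn the others using that bottle, too.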